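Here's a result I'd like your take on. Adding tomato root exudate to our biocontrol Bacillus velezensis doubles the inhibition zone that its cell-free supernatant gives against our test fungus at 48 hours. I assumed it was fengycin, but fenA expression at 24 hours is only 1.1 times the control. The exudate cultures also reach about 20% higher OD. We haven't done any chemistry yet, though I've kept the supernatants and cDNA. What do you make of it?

My best bet is that the exudate increases an antifungal, and fengycin is still a candidate. One reading at 24 hours could miss an earlier expression peak, and better precursor supply can raise production without changing transcription. Genes in one operon can also respond differently, so a flat fenA doesn't show that the other four are flat. Next I'd suspect an iturin such as bacillomycin D, perhaps helped by surfactin. The extra growth probably contributes, but 20% more cells is unlikely to double a zone, which usually takes severalfold more compound.

Start with twofold dilutions of both supernatants, adjusted for culture OD, to measure the real difference in potency. Include uninoculated medium with exudate, and control supernatant with exudate added afterwards, to see whether the exudate itself inhibits the fungus or enhances activity.

The most decisive test is LC-MS for all three lipopeptide families. Acidify an aliquot to pH 2 with HCl, leave it overnight at 4 °C, spin and extract the pellet with methanol. Bioassay the extract and the neutralised liquid too, with a methanol blank. If activity stays in the liquid, consider bacilysin or a siderophore, whose effect should fade with added iron.

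Meanwhile, test your cDNA for fenB through fenE, analysing each separately, and screen ituA or bmyA, srfAA and bacA. If those are flat too, repeat with RNA and supernatant collected at 8, 12, 24, 36 and 48 hours, covering every gene in whichever cluster the chemistry points to. Mix thawed supernatants well, since lipopeptides can settle out with any precipitate.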